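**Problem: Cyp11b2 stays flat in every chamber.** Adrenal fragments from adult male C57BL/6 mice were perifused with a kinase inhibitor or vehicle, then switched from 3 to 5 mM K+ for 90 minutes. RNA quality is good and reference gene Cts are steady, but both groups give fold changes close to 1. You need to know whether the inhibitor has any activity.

**Repeat the experiment with female mice.** Their fragments should roughly double the transcript under this stimulus, while male fragments can remain at baseline in a technically perfect run. Your present data cannot show whether the inhibitor blocks induction, since none occurred with vehicle.

Before raising potassium or extending the exposure, work through these steps.

1. Give about six eight-week-old females a diet below 0.02% potassium overnight. This belongs to the working procedure, though it may not be essential.
2. Trim and quarter the glands, keeping left and right separate. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min.
3. Allow 30 minutes at 3 mM K+, followed by 60 minutes with vehicle. Switch one gland per mouse to 5 mM for 90 minutes.
4. Look for a reference-normalized Ct about one cycle lower in that gland.
5. Once you see it, retest the inhibitor alongside vehicle and 10 nM tacrolimus, which should eliminate the rise.

The lack of response in males is thinly documented. If you need them, first find an effective stimulus, running females as positive controls and analyzing each sex separately.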